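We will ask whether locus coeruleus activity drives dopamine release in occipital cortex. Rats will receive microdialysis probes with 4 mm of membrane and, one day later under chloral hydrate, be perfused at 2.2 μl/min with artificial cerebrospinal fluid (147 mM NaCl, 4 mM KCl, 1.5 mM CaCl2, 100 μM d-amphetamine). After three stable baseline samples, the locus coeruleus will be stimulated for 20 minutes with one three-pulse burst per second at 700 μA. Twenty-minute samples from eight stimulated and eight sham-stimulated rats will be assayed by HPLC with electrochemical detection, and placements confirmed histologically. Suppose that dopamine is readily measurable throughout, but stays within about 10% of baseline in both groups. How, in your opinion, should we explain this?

Microdialysis earned its reputation as a measure of neural activity largely in striatum perfused with plain physiological fluid. It relies on transmitter coming from impulse-triggered vesicle fusion and being cleared by uptake. Does your tissue retain those properties?

Implantation damage could cause leakage, but that usually subsides substantially within a day, and your calcium supports exocytosis. The larger problem is the 100 μM d-amphetamine. Even if only roughly a tenth reaches nearby tissue, that is ample to compete for uptake, drain vesicular stores and reverse the transporters, including those on noradrenergic terminals. The resulting dopamine efflux needs no action potentials. Depleted vesicles and autoreceptor activation also reduce whatever stimulation could add, so a large, steady signal can conceal the pathway's normal contribution.

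The likeliest explanation is that you are measuring amphetamine-driven overflow, and the flat result cannot tell you whether locus coeruleus activity normally releases dopamine. Repeat without amphetamine, improving assay sensitivity if necessary. Confirm that baseline dopamine falls with local tetrodotoxin or calcium-free perfusion, and measure noradrenaline to show that stimulation works, since histology establishes only placement.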